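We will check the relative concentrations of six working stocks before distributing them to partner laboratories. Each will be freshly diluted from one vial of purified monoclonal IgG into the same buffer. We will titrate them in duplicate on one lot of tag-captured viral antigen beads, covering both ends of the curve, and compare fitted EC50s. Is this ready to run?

Comparing midpoints sets curve height aside, which is hazardous whenever samples can level off at different signals. Plasmas from different donors do so on such beads, sometimes by orders of magnitude and for unknown reasons. Their EC50s can then reflect antibody level much less well than curve area or one near-plateau reading.

For that to happen, though, the samples must differ in something besides their dilution. These six contain the same antibody, from the same vial, in the same buffer. A stock half as concentrated gives the identical curve, displaced by one twofold step, so there is no difference in height to lose.

I support running the plan as written. Fit the duplicate titrations, express EC50 as a reciprocal dilution, and use the ratios between stocks as their relative concentrations.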